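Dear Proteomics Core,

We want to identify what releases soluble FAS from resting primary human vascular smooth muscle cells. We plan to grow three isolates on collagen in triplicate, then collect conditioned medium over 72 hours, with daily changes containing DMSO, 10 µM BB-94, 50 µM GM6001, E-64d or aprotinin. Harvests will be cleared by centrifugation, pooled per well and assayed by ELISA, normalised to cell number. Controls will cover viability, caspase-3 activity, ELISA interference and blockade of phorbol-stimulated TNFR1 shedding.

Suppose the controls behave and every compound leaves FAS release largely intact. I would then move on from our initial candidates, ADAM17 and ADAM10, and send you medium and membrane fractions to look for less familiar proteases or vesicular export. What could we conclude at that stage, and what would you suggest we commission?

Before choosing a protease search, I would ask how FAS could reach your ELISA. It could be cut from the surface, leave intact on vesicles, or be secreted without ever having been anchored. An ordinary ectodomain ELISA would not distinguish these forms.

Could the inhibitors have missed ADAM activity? They work well against acute, stimulated shedding, which your TNFR1 control tests. You are measuring unstimulated release over three days, however, and their performance there cannot be inferred from potency. A small amount of experimental evidence suggests an answer. In these cells, both drugs can largely spare FAS release at your doses, despite daily replacement, even though it depends substantially on ADAM17. The cause is unknown, as is how far this extends to other substrates or cells.

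Your result would therefore leave ADAM17 standing. Vesicles and direct secretion can wait, because drug resistance would not distinguish them from ADAM17-dependent release.

Before any proteomics, I would commission stable ADAM17 knockdown, comparing two lentiviral shRNAs with a non-targeting control, in triplicate in at least two isolates. Repeat the 72-hour collection and ELISA, confirming depletion before and after. Keep ADAM17 if both reduce release, and drop it only if strong depletion produces no meaningful reduction.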